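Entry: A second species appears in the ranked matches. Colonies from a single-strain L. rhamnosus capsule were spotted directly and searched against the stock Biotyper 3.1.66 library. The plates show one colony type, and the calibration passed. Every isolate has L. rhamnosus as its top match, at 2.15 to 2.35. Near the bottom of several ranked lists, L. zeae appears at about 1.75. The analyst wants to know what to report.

Report L. rhamnosus, consistent with the label.

An L. zeae score between 1.7 and 2.0 needs attention when it is the best match for a directly spotted probiotic isolate. On this library, L. rhamnosus sometimes fails to match its own numerous references and receives that name instead. Such an isolate should go first to an L. rhamnosus PCR that excludes L. zeae and L. casei.

Here, the top match is already L. rhamnosus for every colony, with a good score and a clear lead. The spectra have found their own references, so that failure has not occurred. The known error also runs in one direction, and it gives no reason to distrust an L. rhamnosus call. Close relatives share many protein peaks, which makes a weaker L. zeae match further down the list unremarkable. It is not evidence of a second organism.

Record the top name, score, preparation and library version, and complete the report under your normal acceptance criteria. The lower matches do not call for respotting, extra PCR or sequencing.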